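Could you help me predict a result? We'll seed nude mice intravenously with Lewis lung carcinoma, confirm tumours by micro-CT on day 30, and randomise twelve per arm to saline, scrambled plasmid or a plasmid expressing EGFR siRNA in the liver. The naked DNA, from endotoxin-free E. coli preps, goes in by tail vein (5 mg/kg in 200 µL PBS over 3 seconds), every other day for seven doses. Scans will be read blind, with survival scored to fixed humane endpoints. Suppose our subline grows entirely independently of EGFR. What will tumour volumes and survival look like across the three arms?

Naked plasmid given intravenously is degraded within minutes and cleared largely by the liver. Any EGFR siRNA that is made and reaches the tumours can slow them through its intended target only if they need EGFR, and yours do not.

Could seven quick injections of bacterial DNA affect the outcome on their own? Hydrodynamic liver injury requires roughly 8–10% of body weight in seconds, or about 2 mL per mouse, and you are giving a tenth of that. Endotoxin-free preparation removes the main inflammatory contaminant. The roughly 100 µg dose does carry unmethylated CpG, which nude mice can sense, but without a lipid carrier the response should be mild and brief, and unlikely to restrain established Lewis lung tumours or shorten life.

Expect all three arms to look alike. Tumour volumes should rise at similar rates, and the survival curves should overlap within the scatter of twelve mice per group, with animals reaching humane endpoints from lung tumour burden at about the same time.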